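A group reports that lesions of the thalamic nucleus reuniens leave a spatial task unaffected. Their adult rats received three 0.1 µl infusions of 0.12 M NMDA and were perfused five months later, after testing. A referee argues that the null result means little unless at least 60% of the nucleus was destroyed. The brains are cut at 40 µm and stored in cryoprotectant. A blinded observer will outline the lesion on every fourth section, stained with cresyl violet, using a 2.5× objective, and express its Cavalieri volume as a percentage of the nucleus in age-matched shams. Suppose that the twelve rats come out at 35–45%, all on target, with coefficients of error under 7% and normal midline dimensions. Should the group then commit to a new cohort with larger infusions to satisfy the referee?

Before we enlarge the lesions, we need to know whether 35 to 45% describes how much of the nucleus lost its neurons. Sampling is unlikely to explain the shortfall, since sections 160 µm apart and errors under 7% cannot plausibly turn 60% into 40%. Placement is good, and blinding limits observer expectation. None of that, however, tells us that the visible boundary is the right one.

Survival time matters here. Very early, neurons have not finished dying, while much later the debris has cleared and the dense glial reaction that makes a lesion conspicuous has subsided. Five months puts us on the late side. Collapse of dead tissue could shrink the outline, but normal midline dimensions argue against that being the main problem.

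What remains is tissue that keeps its shape after losing neurons. NMDA spares fibres and glia, and cresyl violet stains glial nuclei as well as neurons. At 2.5×, a depleted region can therefore look cellular enough to pass as intact, and we may outline only the scarred core, although results on this bias differ between laboratories. All twelve rats would share that bias, so their agreement is no reassurance. We cannot conclude that the true loss exceeds 60%, only that this measurement does not exclude it.

Larger infusions would destroy more reuniens, but they also risk spreading into the rhomboid and other neighbouring nuclei, making any deficit harder to attribute. We should accept that cost only if the present lesions really are too small, and three quarters of the sections should still be available to tell us.

The group should hold off on the cohort. We would stain a stored series from lesioned rats and shams for NeuN, count surviving neurons blind by stereology throughout the anatomically defined nucleus, and express the loss against sham totals. A new cohort is warranted only if that also falls short of 60%. I am confident in this order of work, though the count could go either way.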